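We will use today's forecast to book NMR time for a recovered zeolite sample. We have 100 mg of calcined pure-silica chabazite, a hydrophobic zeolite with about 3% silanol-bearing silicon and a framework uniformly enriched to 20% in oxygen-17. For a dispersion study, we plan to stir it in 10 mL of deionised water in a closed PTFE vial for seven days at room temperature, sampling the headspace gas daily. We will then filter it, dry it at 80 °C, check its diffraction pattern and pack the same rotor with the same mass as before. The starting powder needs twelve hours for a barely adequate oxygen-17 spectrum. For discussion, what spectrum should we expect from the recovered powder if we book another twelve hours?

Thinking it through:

Seven days in water could dissolve some silica, but at a solubility of roughly 0.1 mg per millilitre, the vial would take up only about 1 mg. That hardly matters. Structural collapse also seems unlikely for a pure-silica framework at room temperature, and drying at 80 °C is mild, so I expect the diffraction pattern to survive.

However, diffraction cannot tell me which oxygen isotope occupies each site. The powder contains about 1.7 mmol of silica, hence 3.3 mmol of oxygen, while the water contains about 555 mmol of oxygen at only 0.04% oxygen-17. Complete exchange would leave both at around 0.16%, over a hundred times below the starting enrichment. The closed vial offers no protection, because the diluting reservoir is inside it.

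The question is then whether hydrophobicity keeps exchange slow enough. It limits how much water occupies the pores, but water molecules still fit through the windows and can continually turn over. With 36 silicon atoms per hexagonal cell, 3% silanol means about one hydrophilic site per cell, on average. Silanol oxygen alone would be a trivial loss, but water held there can open neighbouring Si–O–Si links, which can close again with a different oxygen. Repeated opening and closing could spread exchange through the framework without destroying its order. I cannot calculate that rate, but a week gives it considerable opportunity.

Even partial exchange would hurt. At fixed mass, signal follows enrichment, while signal-to-noise grows with the square root of time. Losing 30% of the label doubles the required time, and losing half turns twelve hours into forty-eight.

My forecast is a similar framework lineshape at substantially lower intensity, possibly lost in the noise, despite intact diffraction. I think an inadequate twelve-hour spectrum is more likely than not, though the extent of loss is uncertain. I would measure the retained enrichment on a small portion by isotope mass spectrometry before booking, and scale the time by the inverse square of the fraction remaining.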